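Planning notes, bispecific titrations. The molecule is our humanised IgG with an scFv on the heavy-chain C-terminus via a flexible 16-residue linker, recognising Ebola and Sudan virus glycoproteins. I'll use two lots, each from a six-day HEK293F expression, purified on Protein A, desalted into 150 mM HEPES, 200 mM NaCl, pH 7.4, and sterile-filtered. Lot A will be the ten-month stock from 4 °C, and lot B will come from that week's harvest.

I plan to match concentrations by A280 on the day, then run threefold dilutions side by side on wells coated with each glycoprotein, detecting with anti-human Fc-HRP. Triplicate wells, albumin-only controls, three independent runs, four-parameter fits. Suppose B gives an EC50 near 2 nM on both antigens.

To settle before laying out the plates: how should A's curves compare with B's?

A should closely track B on both antigens, with similar plateaus, EC50s within roughly twofold of 2 nM and albumin wells near background.

Sterile antibody at 4 °C in neutral buffered salt generally keeps its binding for many months. The part most open to ageing is the appended scFv, since trace proteases surviving Protein A could clip its linker. Clipped IgG would still count in the A280 and bind through its Fabs, so only the curve on the scFv's antigen would move right. That would take extensive damage to show, however. Each molecule carries two scFvs, and random loss of 20% would leave about 96% of molecules with at least one. Even halving the active concentration would only move the EC50 to about 4 nM. A few percent of aggregate would likewise be lost in assay scatter.

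Use the same series for both lots: eleven threefold steps from 300 nM to about 5 pM, plus a blank. Pair A and B on each plate and report the A/B EC50 ratio for each antigen across the three runs.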